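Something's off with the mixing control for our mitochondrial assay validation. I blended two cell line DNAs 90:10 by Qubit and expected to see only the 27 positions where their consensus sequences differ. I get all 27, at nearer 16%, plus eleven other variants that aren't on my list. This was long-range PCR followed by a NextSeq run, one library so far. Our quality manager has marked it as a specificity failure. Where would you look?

I'd look first for heteroplasmies in the two parent lines. A list built from consensus sequences leaves them out, yet a 10% heteroplasmy in the major line would appear at about 8% in your blend.

The 16% is probably fine too. Qubit measures total DNA, and you'd get that result if the minor line had about 1.7 times as much mtDNA per nanogram.

Sequence each parent alone from the same DNA stocks, alongside a repeat blend from fresh PCR and a no-template control. Then sort the eleven:

1. Variants present in a parent are real and belong in your truth set. Expect roughly 0.84 times their frequency in the major line, or 0.16 times that in the minor.
2. Variants that don't repeat suggest PCR or sequencing errors. Use more template, fewer cycles and a threshold above the measured background.
3. Variants that repeat near homopolymers or primer sites suggest artefacts, even if the parents show them. Inspect the reads, trim primers and mask where justified.
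4. Variants at similar frequencies that fit a third haplogroup suggest contamination, so remake the blend from clean aliquots.

If you already have the parents' reads, check those eleven positions today. Ask your quality manager to hold the finding as under investigation, and set future expected fractions from mtDNA copies measured by qPCR or ddPCR.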